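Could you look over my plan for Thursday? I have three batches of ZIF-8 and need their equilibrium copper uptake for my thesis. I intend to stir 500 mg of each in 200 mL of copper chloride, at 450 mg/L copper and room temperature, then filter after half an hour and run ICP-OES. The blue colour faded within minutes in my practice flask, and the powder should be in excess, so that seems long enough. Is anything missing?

You need later samples. ZIF-8 can change phase in this solution and shed some of the copper it first captured, even when in excess. All three batches could agree at half an hour, yet settle a fifth to a quarter lower. Not every laboratory sees this, so let your own curves decide.

1. Withdraw small aliquots at 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, and at 6 and 24 hours. Filter each immediately.
2. Compute q = (C₀ − Cₜ)V/m from the starting and current concentrations, the volume and the initial powder mass. Your supply limit of 180 mg/g is only a ceiling.
3. Graph concentration before fitting anything, and look for a rebound larger than the scatter.
4. Quote equilibrium uptake where several consecutive late points agree, and list any peak as transient. If uptake falls, skip pseudo-second-order fitting, which assumes it only rises.
5. Run diffraction before and after exposure, then weigh and digest the residue to account for copper and zinc. If the phase has changed, your plateau describes the transformed solid.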